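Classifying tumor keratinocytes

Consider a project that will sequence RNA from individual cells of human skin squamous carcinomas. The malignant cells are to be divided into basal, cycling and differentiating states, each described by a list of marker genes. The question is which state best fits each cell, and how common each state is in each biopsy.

Seurat and SCANPY scores are not reliably comparable between lists, so choosing the largest can merge related states under one label. Adjusted Neighborhood Scoring (ANS) labels this cancer's states more accurately by tailoring controls to each marker.

Pool the biopsies and set aside markers among the 50 most abundant transcripts. For every other marker, find 100 control genes matching its mean expression. A cell's score is the average amount by which a list's markers exceed their control means. Assign each keratinocyte to the state with its largest ANS score.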